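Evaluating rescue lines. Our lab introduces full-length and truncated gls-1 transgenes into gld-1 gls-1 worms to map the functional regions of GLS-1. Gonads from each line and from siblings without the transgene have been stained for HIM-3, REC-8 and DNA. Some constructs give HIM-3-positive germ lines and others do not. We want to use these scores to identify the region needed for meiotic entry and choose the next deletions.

The background is gld-1 gls-1, which already enters meiosis despite having no detectable HIM-3. A construct that restores HIM-3 may therefore have rescued only the marker's signal.

1. Score siblings without the transgene first, because entry cannot be rescued if it was never lost. The evidence concerns one allele combination, so verify ours.

2. Stain all lines for phospho-SUN-1, REC-8 and DNA a day after mid-L4. Use a phospho-specific antibody, because SUN-1 itself is present before meiosis.

3. Include wild type, gld-3 nos-3 and a GLH-2 stain. These provide positive, negative and penetration controls, respectively.

4. Accept entry where nucleoplasmic REC-8 drops, crescents form and the following nuclei show envelope phospho-SUN-1. Require agreement, because losing RNA regulators can erase one readout, and solitary stained nuclei may be mitotic.

5. Reject entry only when nucleoplasmic REC-8 persists everywhere without meiotic morphology or staining, because marker absence alone is ambiguous.

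6. Log entry and HIM-3 recovery separately before designing deletions. If every line enters meiosis, these constructs map a region needed for detectable HIM-3 and cannot identify one needed for entry.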